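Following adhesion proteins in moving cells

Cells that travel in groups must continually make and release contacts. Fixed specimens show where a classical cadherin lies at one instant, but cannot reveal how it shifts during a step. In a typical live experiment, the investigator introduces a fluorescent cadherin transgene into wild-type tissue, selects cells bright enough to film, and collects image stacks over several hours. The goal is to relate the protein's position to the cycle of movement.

Taken at face value, such movies may describe cells that the transgene has immobilized. Surplus intact cadherin can arrest migration. So can a non-adhesive form that retains the cytoplasmic tail, probably by drawing catenins away from the endogenous protein. Arrested cells may remain polarized, so appearance offers little assurance.

An overexpressed reporter should therefore lose both its grip on neighbors and its link to the cytoskeleton. In order, it comprises the signal peptide, prodomain, EC1, EC5, transmembrane segment, adjoining charged residues and a fluorescent protein. EC2–EC4 and the rest of the tail are absent. This molecule still associates with full-length cadherin in the same membrane, which allows it to report location without a tail.

Experience covers few recordings in a single cell type. Each application requires comparing the brightest cells with unlabeled neighbors, using a dominant negative as a disruption control, and demonstrating colocalization and co-immunoprecipitation with intact cadherin. The reporter cannot rescue a mutant or directly reveal tail-dependent regulation. For quantitative native distributions, tagging the endogenous gene is preferable.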